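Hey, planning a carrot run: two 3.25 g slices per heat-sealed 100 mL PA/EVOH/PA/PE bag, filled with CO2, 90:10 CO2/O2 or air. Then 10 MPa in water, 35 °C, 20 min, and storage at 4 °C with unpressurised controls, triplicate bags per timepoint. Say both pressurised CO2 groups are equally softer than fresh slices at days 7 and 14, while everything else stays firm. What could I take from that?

You could conclude that CO2 and pressure together soften the carrots under these conditions, and that replacing 10% of the CO2 with oxygen gives no detectable protection.

Your controls separate the causes well. The pressurised air bags stay firm, so 10 MPa at 35 °C for 20 minutes isn't enough by itself. The unpressurised CO2 bags stay firm too, so simply storing slices in that gas isn't enough either. The likely mechanism is that pressure drives much more CO2 into the tissue, where acidification, membrane damage and gas expansion on release cause loss of turgor. Firmness alone won't tell you how much each contributes.

Gas loss would matter if the bags had all ended up with much the same atmosphere before the treatment could act. But EVOH laminate is a good gas barrier, the pressure step is short, and a flexible bag sits at nearly the same pressure inside and out. A failed seal would give you an odd flat or waterlogged bag, rather than consistent softening across triplicates in just the two pressurised CO2 groups. Slow permeation at 4 °C wouldn't produce that pattern either, as the controls share the same film.

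So the texture loss is a real effect of pressurised CO2, present by day 7 and still there at day 14, with either gas mixture.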